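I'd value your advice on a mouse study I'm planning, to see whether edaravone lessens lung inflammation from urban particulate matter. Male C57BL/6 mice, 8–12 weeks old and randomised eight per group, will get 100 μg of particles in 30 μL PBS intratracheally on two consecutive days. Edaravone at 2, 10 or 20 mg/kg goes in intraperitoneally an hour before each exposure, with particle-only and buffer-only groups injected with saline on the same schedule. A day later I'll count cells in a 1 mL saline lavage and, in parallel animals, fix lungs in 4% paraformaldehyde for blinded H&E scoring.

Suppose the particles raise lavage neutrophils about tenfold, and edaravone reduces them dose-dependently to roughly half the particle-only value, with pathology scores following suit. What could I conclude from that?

If I imagine this result turning out to be misleading, I first look at what the saline-injected groups cannot reveal, which is edaravone's effect on its own. Could it lower circulating neutrophils, so that fewer reach the lung, or damage the tissue being scored? To explain a halving of lavage neutrophils, it would need to cause substantial depletion after only two injections. These doses are within the usual range for mice, the drug is cleared quickly, and marked acute neutropenia is not an expected effect. Direct lung injury would tend to worsen pathology and raise lavage counts, which is the opposite of the supposed result. A top-dose, drug-only group with blood counts would document this, but I don't think its absence overturns the reading.

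Next I wonder about delivery and recovery, since uneven instillation or poor lavage return can change cell counts considerably. To mimic protection, though, those errors would have to track edaravone dose across randomised groups and recur in the separate animals used for histology. That seems unlikely. The drug is also given by a different route, so it cannot alter the particle suspension before delivery, and the histology comes from unlavaged lungs. Neutrophils merely being trapped in the tissue would not readily explain improved pathology scores either.

I would therefore conclude that edaravone pretreatment dose-dependently lessens acute particle-induced lung inflammation in male C57BL/6 mice, with lavage and histology supporting each other. The protection is partial, since halving a tenfold rise leaves neutrophils at about five times the buffer-only level. The result fits edaravone's radical-scavenging action, although attributing it to that mechanism would need measurements of oxidative damage. I would keep the claim to prevention in this short exposure model, because dosing beforehand does not test treatment of established inflammation or chronic exposure.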